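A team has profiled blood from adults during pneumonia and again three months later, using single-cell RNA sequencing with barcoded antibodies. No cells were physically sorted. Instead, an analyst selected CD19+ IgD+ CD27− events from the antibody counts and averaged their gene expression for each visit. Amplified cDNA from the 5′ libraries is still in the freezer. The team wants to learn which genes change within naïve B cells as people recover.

Antibody counts reflect protein abundance, background and sampling noise, and some memory cells express little CD27 anyway. A software gate consequently admits a mixture.

Suppose a sample contains n naïve and m memory cells, which pass with probabilities a and b. The contaminating share is:

c = bm / (an + bm).

Illness can alter all four quantities. Thus c can change between visits under an identical gate, shifting average expression without any change inside naïve cells. Pairing visits does not cancel this, and replotting IgD against CD27 cannot reveal it.

With barcoded antibodies, c may approach a third. Fluorescence sorting seems much cleaner, for reasons nobody has established, and findings vary among laboratories. The procedure must therefore start by measuring c locally.

1. Amplify and sequence B cell receptors from the stored cDNA. Count mutations as well as reading isotypes, since memory cells can retain IgM. Do not classify a cell as memory on one or two substitutions.
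2. Annotate cells using receptors, RNA and proteins together. Within the gate, call naïve cells true positives (TP) and the rest false positives (FP).
3. Calculate purity, TP/(TP + FP), for each person and visit, and compare illness with recovery.
4. Repeat the paired expression analysis in confirmed naïve cells. This step matters most, because it separates changes within cells from changes in the mixture.
5. If contamination is evident and you still need a protein gate, rank extra markers by how well single-marker support vector machines separate TP from FP. Favour lineage markers, starting with CD20, CD21 and CD24.
6. On held-out donors, evaluate purity and recovery, TP/(all naïve cells).

Tightening lowers a as well as b, so expect substantial cell loss for a modest gain. Such gates have only computational support, and c still depends on the sample's composition. Compare it between visits again after any refinement.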